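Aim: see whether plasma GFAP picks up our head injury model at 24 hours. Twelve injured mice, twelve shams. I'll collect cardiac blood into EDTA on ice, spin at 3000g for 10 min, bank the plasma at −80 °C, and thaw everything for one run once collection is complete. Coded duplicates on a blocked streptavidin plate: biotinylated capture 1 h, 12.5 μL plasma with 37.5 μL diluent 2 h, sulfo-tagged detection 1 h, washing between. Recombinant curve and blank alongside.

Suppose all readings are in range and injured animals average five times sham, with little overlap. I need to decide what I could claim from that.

GFAP leaves damaged astrocytes as intact protein and fragments, reaching blood through a disrupted barrier or fluid drainage. Some is cleared before 24 hours. Once blood is drawn, cold and EDTA restrain calcium-dependent cleavage, and the spin removes cells while leaving soluble GFAP in the plasma.

Freezing could aggregate the protein or alter its epitopes, but these samples undergo only one thaw, after storage at −80 °C. Creating a fivefold difference would require roughly 80% loss selectively from shams. Any loss is likely to be modest and shared by both groups.

On the plate, plasma biotin could in principle compete for streptavidin, but the capture antibody is already bound before plasma arrives. Fourfold dilution reduces other plasma interference, and washing removes unbound material before detection. Fragments lacking either epitope go uncounted, and the remainder may respond differently from the recombinant standard. These recovery effects limit absolute accuracy, but are very unlikely to manufacture such a large separation.

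The result would support the claim that this injury model raises plasma GFAP immunoreactivity at 24 hours to about five times sham, distinguishing the groups with little overlap in this cohort. Plasma GFAP would therefore pick up the model as intended. The finding is consistent with astroglial injury, although it would not by itself establish lesion severity, the time of peak release, or how much of the rise reflects cell damage versus increased expression or barrier leakage.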